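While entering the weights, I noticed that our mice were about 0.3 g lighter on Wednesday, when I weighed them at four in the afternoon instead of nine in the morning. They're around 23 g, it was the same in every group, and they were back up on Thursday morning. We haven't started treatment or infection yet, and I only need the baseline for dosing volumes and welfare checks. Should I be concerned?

No, that's normal daily variation. Mice eat and drink mostly at night, so they tend to be heavier in the morning and lighter by late afternoon. A 0.3 g dip is only about 1.3% of body weight, and at 10 mL/kg it would change a dose by just 3 µL.

Use the morning weights as your baseline, and keep Wednesday's entry with the time noted. Once the study starts, weigh at about the same time each day, before dosing, so this rhythm doesn't get mistaken for an effect of infection or treatment.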